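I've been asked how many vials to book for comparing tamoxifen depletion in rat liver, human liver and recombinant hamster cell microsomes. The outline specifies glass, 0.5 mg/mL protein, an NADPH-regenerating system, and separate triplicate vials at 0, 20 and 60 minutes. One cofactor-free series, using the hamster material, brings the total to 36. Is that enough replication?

Cofactor running out needn't worry me, since it's regenerated.

However, I'm counting replicates of a change that more than one process can produce. Repetition sharpens such a number without removing the unwanted share. In gel shift assays, extra free DNA can reflect less precipitation instead of weaker binding, however many gels agree.

My unwanted share is non-metabolic loss. For unknown reasons, and on slim evidence, it can be tens of percentage points greater with liver than hamster microsomes, even in glass at matched protein. I could get tight error bars around liver turnover that is entirely false.

The extra vials must therefore go to controls, because a borrowed one can't give even a preliminary estimate. Three preparations, with and without NADPH, at three times in triplicate makes 54. Microsome-free blanks and non-expressing host microsomes with NADPH add nine each. I'll book 72 and subtract only within each preparation.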